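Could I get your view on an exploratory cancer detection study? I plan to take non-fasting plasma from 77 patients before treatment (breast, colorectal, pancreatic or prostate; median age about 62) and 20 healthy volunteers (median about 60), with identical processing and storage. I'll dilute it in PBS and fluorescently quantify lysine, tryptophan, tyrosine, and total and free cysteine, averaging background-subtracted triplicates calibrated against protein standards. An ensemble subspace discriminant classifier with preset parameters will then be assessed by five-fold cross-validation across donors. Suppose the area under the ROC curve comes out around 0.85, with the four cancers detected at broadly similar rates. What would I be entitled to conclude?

Meals shift free amino acids, but these are small beside the protein-bound residues dominating your signal, so non-fasting sampling is unlikely to explain the separation. Similar ages, identical handling, preset parameters and donor-level validation all support its being real. With only 20 controls, the AUC is uncertain by roughly 0.1 either way, still well above chance. Similar detection across cancers would fit a shared host response, such as lower albumin and higher acute-phase proteins.

You could conclude that the signature distinguishes these untreated patients from healthy volunteers reasonably well. That justifies independent validation including benign and inflammatory disease, but does not yet establish cancer specificity or screening performance.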